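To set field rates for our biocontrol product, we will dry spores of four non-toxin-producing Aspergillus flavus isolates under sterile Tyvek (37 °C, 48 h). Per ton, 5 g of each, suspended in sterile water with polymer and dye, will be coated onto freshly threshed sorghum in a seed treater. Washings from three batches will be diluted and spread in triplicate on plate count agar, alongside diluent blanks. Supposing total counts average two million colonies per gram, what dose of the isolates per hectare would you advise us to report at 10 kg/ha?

The arithmetic is easy enough: two million colonies per gram times 10,000 grams gives 2 × 10^10 colony-forming units per hectare. Before I call that a dose, though, I need to know what those colonies are.

I first wonder about contamination during spore handling or coating. With sterile Tyvek and sterile water, I doubt that those steps would add anything approaching a million organisms per gram. The grain is a different matter. Freshly threshed sorghum has had no roasting or other kill step, and it carries bacteria, yeasts and moulds, possibly including wild A. flavus. A rough range for raw grain is 10^5 to 10^7 per gram, enough to supply most of this count. Plate count agar grows many of these organisms, and diluent blanks cannot reveal them.

How much could the isolates contribute? Four lots of 5 g per metric ton give 20 µg of spores per gram of grain. At roughly 10^10 to 5 × 10^10 conidia per gram of powder, I get 2 × 10^5 to 10^6 per gram before any losses. The total could therefore overstate the dose severalfold or more, and agreement between batches would not tell me otherwise.

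I would not report 2 × 10^10 per hectare as the isolate dose, because the viable dose cannot be obtained from these plates. For now, I would report a nominal 0.2 g of spores per hectare, or 0.05 g per isolate. To measure it, I would plate washings on a selective medium such as AFPA or modified rose Bengal agar, alongside uncoated grain from the same lots, and confirm a sample of colonies by vegetative compatibility or isolate-specific markers. The confirmed count per gram times 10,000 is the dose. I would also roast the carrier, which reduces competing organisms and stops it sprouting.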